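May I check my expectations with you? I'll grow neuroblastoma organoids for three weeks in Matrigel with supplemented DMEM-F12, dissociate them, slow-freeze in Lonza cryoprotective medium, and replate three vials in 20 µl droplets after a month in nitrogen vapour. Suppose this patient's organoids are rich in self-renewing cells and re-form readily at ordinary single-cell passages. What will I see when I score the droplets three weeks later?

Scoring a droplet at three weeks registers multicellular structures large enough to recognise. Their presence depends on cells surviving dissociation, surviving freezing and thawing, and then proliferating in Matrigel. Ready re-formation at single-cell passages already establishes the first and last requirements for this patient's material, leaving cryopreservation as the new step.

Ice formation, osmotic stress and delayed apoptosis will kill some cells. To leave the droplets empty, however, they would have to eliminate nearly every self-renewing cell in a population rich in them. Dissociated cells equilibrate well with cryoprotectant, and slow freezing with prompt thawing commonly preserves, as a rough estimate, half or more. A month in nitrogen vapour adds essentially no damage. Losses on that scale would reduce the yield or delay growth by days, without preventing it.

Something other than growth could also resemble an organoid, since neuroblastoma cells cohere readily and DNA from dead cells can hold debris in clumps. If no self-renewing cells had survived, though, the droplets would contain single cells, granular debris and small clumps that stayed the same size or disintegrated. Set Matrigel restricts further aggregation, so this is unlikely to pass for three weeks of expansion, particularly when compared with the appearance just after plating.

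The expected result is therefore regrowth from all three vials. After some early cell death and a short lag, small clusters should appear over roughly one to two weeks and develop by week three into numerous compact, rounded organoids resembling the original culture. They may be somewhat fewer or smaller than after an unfrozen passage seeded with the same total cell number, but they would show that this patient's cells retain their organoid-forming capacity through storage.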